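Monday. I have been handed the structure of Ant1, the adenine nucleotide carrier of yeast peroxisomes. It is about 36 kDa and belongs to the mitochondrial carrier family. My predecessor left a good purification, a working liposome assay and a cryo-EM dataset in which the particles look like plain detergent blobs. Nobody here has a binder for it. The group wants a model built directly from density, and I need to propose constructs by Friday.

I need something outside the micelle to align on. My reflex is BRIL plus its Fab, but even well-designed junctions can bend, leaving a sharp Fab on a smeared carrier. Rigid attachment is what I should design for.

Does a relative have a nanobody that binds mainly one short loop? Uncoupling protein 1 does, between helices 4 and 5. Its different job and organelle don't matter, since the fold is shared. So I will try moving that epitope onto Ant1.

First I will check that Ant1's equivalent loop is similar in length, varies among fungal orthologs and tolerates mutations. If it turns out to matter for function, I go back to BRIL.

Then I will superpose the donor complex on an Ant1 model and replace the entire epitope segment, roughly 20 residues. The crossovers go where the backbones agree, with helical register preserved and no linkers, since any slack would defeat the purpose. I will also inspect the neighbouring positions and change those that support the loop or contact the nanobody to the donor's residues.

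The nanobody alone is small, so it must accept NabFab, the universal anti-nanobody Fab. I will copy the Fab-contacting framework residues from TC-Nb4 and leave the antigen contacts alone. That should take about six substitutions and a short amino-terminal trim.

I will purify the chimera, starting with undecyl maltoside, and compare its expression and transport with wild type. Then I will mix it with the adapted nanobody, NabFab and the anti-Fab nanobody that stiffens the elbow. All four must coelute before I freeze anything.

This approach rests on a single carrier, so a pilot dataset comes first, judged by the detail in Ant1's helices. If we ever get even a coarse map with another fiducial, I will compare the overall conformations. The grafted loop gets labelled as non-native in the model.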